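How much can a negative control be doing? I've been reading that vancomycin injected into a rat's abdomen, supposedly bypassing the gut, depresses bacterial metabolites in blood much as swallowed drug does. Bile may carry some into the intestine. Comparing the two routes can thus underrate the bacteria's role.

Then there is the crippled tetanus toxin used as a control for blocking fly synapses. It can slightly reshape a neuron's branches, possibly because it isn't entirely crippled. In both cases the yardstick has moved toward the treatment, narrowing the gap.

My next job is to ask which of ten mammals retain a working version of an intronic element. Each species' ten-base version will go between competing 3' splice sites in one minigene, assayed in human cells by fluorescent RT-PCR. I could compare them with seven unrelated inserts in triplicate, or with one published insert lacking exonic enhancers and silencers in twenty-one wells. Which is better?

The second design asks one sequence to represent doing nothing, and any activity it has would be docked from every species. It would be my crippled toxin. Elements placed here usually suppress the intron-proximal site, so a control doing likewise could have me announcing evolutionary losses that never occurred. Twenty-one wells would only make me more confident.

I'll take the seven. The published insert was vetted for exonic motifs and could still contain an intronic suppressor, so a species matching it may still have a working element. I'll search all controls, across their junctions, for conserved intronic motifs as well. The variety still matters, since some inserts shift splicing for no recognised reason. I'll report and reclassify any with both a motif and the predicted shift, average the rest, and repeat the comparison against the most suppressive one retained.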